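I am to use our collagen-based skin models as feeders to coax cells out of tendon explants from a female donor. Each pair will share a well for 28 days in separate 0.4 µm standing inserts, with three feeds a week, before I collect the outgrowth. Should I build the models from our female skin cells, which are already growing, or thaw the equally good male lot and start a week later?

I'll be identifying cells purely by where I find them, after weeks beside another population that can crawl. Location gets less trustworthy with time, and if the two populations look alike, nothing announces a mix-up.

My tendon outgrowth should be spindle-shaped and make collagen I. So should dermal fibroblasts. Any that arrived from the feeder would raise my apparent yield, and I could bank skin cells under a tendon label.

The inserts don't guarantee otherwise. Fibroblasts from a collagen model can appear in the next insert by about day 21 and bury its contents in cells and matrix. Nobody knows the route, and experience differs between labs, so I need a way to find out in my own plates.

That makes the male lot worth the wait, because its Y chromosome won't fade as a dye would. I'll examine the floors and insert walls weekly, and photograph the explants undisturbed on day 28. Then I'll test both explants and outgrowth for a Y marker, using feeder as the positive control and unexposed tendon as the negative. If it shows up, I'll try hanging inserts and test again before calling any of these cells tendon-derived.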